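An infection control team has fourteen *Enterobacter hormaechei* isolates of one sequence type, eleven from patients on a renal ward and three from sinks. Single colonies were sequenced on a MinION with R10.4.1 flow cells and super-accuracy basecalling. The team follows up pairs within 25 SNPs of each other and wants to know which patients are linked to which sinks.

Draw candidate SNPs from two callers before counting any differences. The need follows from how reads become distances.

Each colony has one allele per site, but its reads contain errors. Clair3 interprets some sites as heterozygous, including real SNPs with good quality, depth and allele frequency, and `--haploid_precise` throws them away. Loss in some carriers makes matching isolates look different if absence is scored as reference. Loss in all carriers can pull a patient and a sink together, and no recount of Clair3's sites will expose it. Yet most heterozygous calls are false, so accepting them wholesale is worse. These facts lead to the procedure.

1. Since depth outweighs random error, aim for 100× and map to a close, complete reference.
2. Run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
3. Since its omissions are silent, run PACU or BCFtools on those alignments too.
4. Since scores differ between callers, set quality cutoffs from each distribution. Start allele frequency near 0.8. Quality 30 and frequency 0.9 are too strict.
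5. Since absence proves nothing, pool all sites and recount all fourteen isolates. Demand a clear majority on both strands, or enter N.
6. Where callers disagree, rerun Clair3 without the haploid flag. Reinstate a heterozygous call only with backing from the other caller and the counts.
7. Since long reads can span repeats, keep those mapped uniquely at normal depth.
8. Since recombination imports many SNPs at once, apply Gubbins where appropriate and compare its removals between callers.
9. Compare sites, alleles and each caller's tree, leaving conflicting branches unresolved. Check pairs near 25 SNPs with polished assemblies.

Neither mapping nor assembly is best in every organism, and the pooling and rescue steps lack benchmarks. Sequence a subset with Illumina to test them, remembering that both callers can inherit the same basecalling errors.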